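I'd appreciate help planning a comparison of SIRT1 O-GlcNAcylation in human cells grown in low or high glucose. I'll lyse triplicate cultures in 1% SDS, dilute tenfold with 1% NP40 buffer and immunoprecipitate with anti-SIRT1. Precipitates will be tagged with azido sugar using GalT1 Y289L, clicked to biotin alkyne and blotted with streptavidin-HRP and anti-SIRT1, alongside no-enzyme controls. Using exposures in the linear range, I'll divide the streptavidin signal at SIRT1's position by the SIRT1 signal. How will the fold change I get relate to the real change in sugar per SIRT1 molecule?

GalT1 Y289L adds one azido sugar to each accessible terminal GlcNAc, and the click reaction attaches one biotin to it. Streptavidin signal therefore scales with the amount of sugar, while dividing by the SIRT1 signal corrects for differences in expression and recovery.

Glycosylated partners could add to that signal, and OGT and DBC1 both run fairly near SIRT1. However, they would have to stay bound through lysis in 1% SDS, which unfolds proteins and separates noncovalent complexes. They are unlikely to reassemble appreciably after tenfold dilution into NP40, so you can assign the band to SIRT1.

Your fold change should therefore approximate the real fold change in average O-GlcNAc per SIRT1 molecule. Subtract the no-enzyme background, and label and blot both conditions together so that tagging efficiency cancels, even if it is incomplete. A doubled ratio then means about twice as much sugar per SIRT1, within the scatter of your triplicates. This is a relative measure, so it applies equally whether occupancy rose from 2% to 4% or from 20% to 40%.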